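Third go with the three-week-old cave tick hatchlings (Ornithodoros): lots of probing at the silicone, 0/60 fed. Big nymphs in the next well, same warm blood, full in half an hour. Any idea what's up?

Most likely their tiny mouthparts can't get through the silicone. Probing shows they're hungry, and the nymphs show the blood is fine. I'm assuming these are O. tholozani, whose larvae can engorge immersed in blood.

- Immerse 20, five per tube in 100 µl of fresh heparinized bovine blood, overnight at 35°C. Wash three times in PBS, dry and house singly. Check survival and moulting before scaling up.
- Split the rest between Parafilm stretched almost to tearing, thin mouse or chick skin, and silicone under about 50 µm without heavy mesh, confined for an hour in the dark at 37°C. If only skin works, stay with it.

If everything fails, fall back on an approved rodent feed. Confirm the species, as immersion may not suit others. Larvae of many bat cave species attach for days, so they would need a long membrane run with twice-daily blood changes.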